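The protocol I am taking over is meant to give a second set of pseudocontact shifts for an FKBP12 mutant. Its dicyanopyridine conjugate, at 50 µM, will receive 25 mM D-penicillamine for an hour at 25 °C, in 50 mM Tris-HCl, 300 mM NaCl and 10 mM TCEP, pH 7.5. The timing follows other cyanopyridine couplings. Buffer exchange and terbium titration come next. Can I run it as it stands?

Two successive additions are being allotted a time taken from different reactants. A large excess looks reassuring, but speed depends on actual concentration and on the particular partners, including their charges. If the borrowed rate is too optimistic, a two-stage reaction can leave mostly intermediate.

I have 500 equivalents of penicillamine, yet that is only 25 mM of an aminothiol whose carboxylate puts it among the less reactive ones. I should expect one addition at best. I would then be titrating an incomplete chelator, and might write off penicillamine as a source of useful shifts.

Condensation onto protein-bound dicyanopyridine is far slower than those other couplings, and has two requirements. One is salt, possibly because it damps electrostatic repulsion, and the protocol already meets that. The other is concentrated aminothiol, since below 100 mM the second nitrile tends to remain.

I will keep the 300 mM NaCl, raise penicillamine to 0.5 M, readjust to pH 7.5 and incubate for 30 minutes. The conjugate should gain 264 Da. If it gains only 132 Da, I will recheck the salt and penicillamine concentrations before giving it longer.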